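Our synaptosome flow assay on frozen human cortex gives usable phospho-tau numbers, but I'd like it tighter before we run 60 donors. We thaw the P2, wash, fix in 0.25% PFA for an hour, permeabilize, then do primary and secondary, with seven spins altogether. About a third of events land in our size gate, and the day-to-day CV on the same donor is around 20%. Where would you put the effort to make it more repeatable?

I'd put the effort into cutting spins and running a common reference in every batch. Seven spins give seven chances to lose small particles and make aggregates, which changes both the population you measure and the amount of antibody per particle. A third of events in the gate is reasonable for frozen human P2, so I wouldn't chase purity.

Try a directly conjugated phospho-tau antibody, checked against your present stain on a high and a low donor, and aim for three or four spins. If it is too dim, precomplex the primary with a fluorescent Fab or secondary nanobody. Stain a fixed protein input in a fixed volume, titrate to the plateau, and buy one lot for the study. Standardize thawing, fixation time and pipetting strokes, minimize delays, and keep phosphatase inhibitors present until fixation.

For the reference, pool positive P2 and freeze single-use aliquots in buffered sucrose. Take two through the whole procedure each day, normalize to them, and use a separate control donor to check that normalization helps. Balance diagnoses across days so that residual drift can't become a group difference.

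At the cytometer, hold settings constant, run fluorescence and size beads daily, and use a low flow rate. Run a twofold dilution series once and work where event rate halves while median fluorescence stays put, since coincident particles inflate the signal. Gating on synaptophysin or SNAP-25 also helps exclude variable debris. If phospho-tau forms a continuous shoulder, median intensity is usually steadier than percent positive.

Aggregates survive dilution, so also mix two separately dyed aliquots before processing and count double positives as a minimum estimate. PFA itself can clump suspended synaptosomes. If brightfield shows more clumps after your 0.25% fix, try the crosslinker EGS at 2 to 2.5 mM in PBS for 10 minutes, quenched with 50 mM glycine. It may not prevent clumping during spins, so recheck aggregates and phospho-tau staining before switching.

Before changing anything, process three aliquots of one donor on each of three days and read each tube twice. Disagreement between reads points to acquisition, between aliquots to handling, and between days alone to reagents or instrument drift. A CV of 10 to 15% is a sensible target. If you stay near 20%, running each donor on two separate days brings the error of the mean to about 14%.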